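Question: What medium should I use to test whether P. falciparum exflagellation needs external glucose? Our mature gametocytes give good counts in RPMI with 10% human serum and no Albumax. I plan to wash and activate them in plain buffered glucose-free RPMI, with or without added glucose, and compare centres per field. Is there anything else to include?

Best answer: Include 0.1% human serum throughout. With no serum, exflagellation swings between experiments even when glucose is abundant, so you lose a dependable positive control. Your usual 10% would bring about 500 µM glucose, enough for a full response. At 0.1% you add only about 5 µM, far below the half-maximal level of roughly 100 µM.

Add 10 µL serum to 10 mL buffered glucose-free RPMI, split it, and supplement half with 2 g/L glucose. Wash the cells three times at 37°C in their assigned medium. Work quickly and match the timing, since ATP drops without glucose. Activate in the same medium with 100 µM xanthurenic acid at room temperature. At 20 minutes, count centres relative to the same culture in glucose and 10% serum. Rounded cells don't count, because starved males round up too.

The recipe rests on one laboratory strain, and the helpful serum ingredient is unknown. Check your pool from 10% through 0.1% to zero, with and without glucose, on at least three independent cultures.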